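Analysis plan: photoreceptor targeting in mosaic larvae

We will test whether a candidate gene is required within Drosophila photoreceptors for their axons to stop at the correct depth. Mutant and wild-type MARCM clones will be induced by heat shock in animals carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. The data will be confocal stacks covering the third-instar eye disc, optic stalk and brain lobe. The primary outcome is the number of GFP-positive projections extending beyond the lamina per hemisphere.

Counting every green projection would add one false event per hemisphere, because Bolwig's nerve, the larval optic nerve, is expected to express GFP despite Tub-Gal80. Scorers will first locate and exclude this bundle, which crosses the disc without cell bodies there and ends in the larval optic neuropil. Only axons traceable to labeled disc cells will count. Preparations showing the nerve alone will score zero and will not be classed as Gal80 failures. Because support for this expectation is limited, we will confirm it beforehand in unshocked larvae of the full genotype.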